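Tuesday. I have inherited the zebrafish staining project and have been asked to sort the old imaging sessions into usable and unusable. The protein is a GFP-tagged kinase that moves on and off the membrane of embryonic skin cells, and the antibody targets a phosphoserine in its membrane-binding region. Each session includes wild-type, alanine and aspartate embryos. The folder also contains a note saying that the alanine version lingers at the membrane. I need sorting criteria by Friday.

GFP shows all the kinase, while the antibody shows only the phosphorylated share. That lingering alanine variant suggests phosphorylation accompanies departure, so I cannot reject sessions for blank wild-type membranes. I should find a treatment that traps the kinase inside, then look for staining that overlaps GFP there, with treated alanine embryos as negatives. Nor can I assume aspartate is negative. If a blot shows that the antibody binds it, phosphatases cannot erase that epitope, and stained mimic membranes could be my evidence that detection worked. I will test both before sorting.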